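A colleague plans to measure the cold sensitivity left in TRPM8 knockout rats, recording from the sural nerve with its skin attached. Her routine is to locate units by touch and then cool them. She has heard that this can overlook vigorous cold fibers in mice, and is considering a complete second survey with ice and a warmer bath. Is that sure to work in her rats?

No, it is not. In saphenous recordings from TRPM8 knockout mice, searching by touch can miss mechanosensitive C-fibers that ice finds. They start firing near 32°C, adapt rapidly and give about three times the ordinary spike count. In another species and nerve, that is something to watch for. Even in mice, extra warmth is not guaranteed to help, since the miss could reflect scarcity or adaptation to a 30–32°C bath.

She can find out cheaply on filaments she is already recording. At 33–35°C, she should search each by touch, then pass ice just over the corium without contact. Any spot that fires briskly should be ringed, confirmed as a single unit and cooled to about 7°C over 60 seconds. Strong, adapting units need ramps from both 34°C and 30°C, in counterbalanced order.

Extra fibers would justify trying both searches at 33–35°C in every genotype, with prevalence still drawn from the touch sample. She should run this small comparison before committing animals to another survey.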